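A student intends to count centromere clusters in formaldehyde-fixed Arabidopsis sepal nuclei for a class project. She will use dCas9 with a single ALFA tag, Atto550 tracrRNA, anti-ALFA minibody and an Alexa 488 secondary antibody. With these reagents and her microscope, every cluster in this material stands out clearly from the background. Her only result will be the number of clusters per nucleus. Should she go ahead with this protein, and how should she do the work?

She should go ahead with the singly tagged protein and count as usual.

**Question 1. When would a different construct be worth making?**

It would be worthwhile if weak antibody signal limited the measurement, for example if faint centromeres slipped below the detection threshold. With minibody and secondary antibody on fixed Arabidopsis centromeres, signal relative to tracrRNA increases almost proportionally from three to twelve tags. The choice would then be six at each terminus, giving about twice the signal of three at each and five times that of one tag. She would need to confirm that red signal and background stayed stable. Merely moving from one tag to three would bring no measurable gain.

**Question 2. Which fact settles the matter for her?**

Every cluster is already clearly visible, and she records only how many there are. A cluster counts once however bright it is. Extra brightness would reveal no additional clusters, and it would not separate centromeres that physically sit together. Cloning, purifying and validating another protein would take time without changing her answer.

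**Question 3. What should she do at the bench?**

She can follow the normal staining routine. She washes the slides for 30 minutes at 37°C with 0.2% Triton X-100 in Tris-HCl (pH 9.0), applies the ribonucleoprotein, post-fixes and blocks with 4% BSA. She adds minibody at 1:500 for an hour at 37°C, washes, and adds anti-rabbit Alexa 488 at 1:100 for another hour at that temperature. A no-guide slide shows whether any spots are nonspecific.

She then images through the full depth of each intact nucleus, avoids saturating the camera, and applies one consistent rule for touching spots. Her present protein does everything the project requires, so she should use it and report the distribution of counts.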